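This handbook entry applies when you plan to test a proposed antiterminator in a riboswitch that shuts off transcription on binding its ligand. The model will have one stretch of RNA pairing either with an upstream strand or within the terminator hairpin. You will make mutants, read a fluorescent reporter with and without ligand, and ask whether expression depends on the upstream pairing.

1. Mark the terminator pairs whose 5′ bases also pair in the antiterminator. Exchanging partners across these pairs should lock expression off.

2. Build one, two and three cumulative swaps from each end of that segment. Avoid swapping everything at once, since several swaps can impair termination despite intact complementarity. This happens with Bacillus subtilis yxjA on E. coli plasmids, although its thresholds are not established elsewhere.

3. Measure beside the unswapped switch. Stop at the smallest change that stays dim in both conditions, because that already supports the model. Extend only while switching persists.

4. If a mutant stays bright, delete the aptamer, including the antiterminator's upstream strand, identically from it and the unswapped reporter. This isolates the terminator. Use blank and no-terminator controls to confirm that the unswapped deletion is dim.

5. A mutant deletion brighter beyond replicate scatter has a leaky terminator, so use fewer swaps or the other end. If both are equally dim, look for unintended pairing with the deleted region and redesign.

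6. If termination fails before anything locks off, altering the antiterminator's upstream strand is an unproven option that may also disturb the aptamer. Try it next, allowing for that confound.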